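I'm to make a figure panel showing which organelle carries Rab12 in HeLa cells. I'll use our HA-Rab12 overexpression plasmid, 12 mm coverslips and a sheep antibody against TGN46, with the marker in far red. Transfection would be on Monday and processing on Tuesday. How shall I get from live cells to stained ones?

Only some copies of a cycling protein are docked at any moment, yet every copy bears the tag. If I set the whole cell solid, the undocked ones become a fog that can't be rinsed off. With excess Rab12, that fog is cytosolic and can blot out the Golgi, leaving a panel that suggests no organelle at all. Tagging the opposite end wouldn't lift it.

So the soluble protein should leave before the fixative goes on. Tuesday's order will be two cold acetate buffer washes, digitonin at 40 µg/mL for 5 minutes on ice, a wash, 5 minutes in 5× buffer, a wash, and 15 minutes in 4% paraformaldehyde. This doesn't work out in everyone's hands, so I'll carry unextracted and untransfected coverslips along. I'll accept the extraction if the fog goes, the Golgi stays intact, and only transfected cells show HA.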